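Chemists estimate hydrogen bonding between amides by watching the infrared band of unbonded groups shrink. When light partly oxidises certain amides, however, the resulting radicals also shrink it, probably by associating with neutral molecules. Attributing the entire loss to bonding exaggerates it.

Physiologists estimate rehydration as drink consumed minus urine produced. Water lost in stool thus counts as kept, which favours concentrated milk drinks that are poorly absorbed. In each method, the treatment itself adds a second contribution to a quantity assumed to have only one.

Exercise.

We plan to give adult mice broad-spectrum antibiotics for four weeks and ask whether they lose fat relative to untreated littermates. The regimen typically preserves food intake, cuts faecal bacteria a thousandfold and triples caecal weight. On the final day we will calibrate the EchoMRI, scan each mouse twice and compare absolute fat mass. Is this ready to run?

Solution. Again the treatment changes something else within reach of the measurement. Antibiotics stand where the light and the stronger drink stood, and extra caecal contents could be the second contribution. With only a few grams of true fat, a modest addition could mask a loss.

In germ-free mice, EchoMRI assigns an unpredictable portion of the swollen caecum to fat. A body-weight correction leaves this in place, and rescanning after removal inflates conventional readings. Antibiotic enlargement is untested, but the resemblance warrants revising the plan.

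Make depot mass primary. After live scanning and culling, one person removes the caecum, and a blinded second weighs interscapular brown, inguinal and visceral fat, following fixed landmarks. Graph scanned fat against the depot sum for each group. If the caecum interferes, treated mice should lie higher or spread more widely.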